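Staining for the protein PSD-95 is meant to count synapses. In resin-embedded autopsy brain, however, one standard antibody finds almost none, although related antibodies show that the protein is still there. Its particular recognition site may be altered or covered after death.

Surface biotinylation likewise aims to count proteins on a cell's exterior, by tagging their lysines. Mouse TMC1 arrives there but takes up little tag, probably because its lysines are tucked against the membrane or otherwise engaged. Each method lets a small feature stand for a whole molecule, and so reports a loss when that feature is merely unavailable.

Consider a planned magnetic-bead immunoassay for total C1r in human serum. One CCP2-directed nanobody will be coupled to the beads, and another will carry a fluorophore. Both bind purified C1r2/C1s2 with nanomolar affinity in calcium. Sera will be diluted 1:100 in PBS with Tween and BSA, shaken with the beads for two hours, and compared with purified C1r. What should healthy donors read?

They carry tens of micrograms per millilitre, but the CCP2 region must stand for all of it, like the PSD-95 epitope or the lysines. Nearly all serum C1r is built into C1 with C1s and C1q, so the beads may report a small fraction of the truth. Unlike a change in fixed tissue, this obstruction should be reversible, because C1 needs calcium.

In plate ELISA, such nanobodies can fail on serum at 1:100 despite binding the tetramer strongly, probably because C1 keeps their sites out of reach. Suspect the same on beads, and test it. Add 5 mM EDTA to the calcium-free diluent, and run serum and purified C1r in both versions. If the increase is specific to serum, use EDTA for every sample and standard.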